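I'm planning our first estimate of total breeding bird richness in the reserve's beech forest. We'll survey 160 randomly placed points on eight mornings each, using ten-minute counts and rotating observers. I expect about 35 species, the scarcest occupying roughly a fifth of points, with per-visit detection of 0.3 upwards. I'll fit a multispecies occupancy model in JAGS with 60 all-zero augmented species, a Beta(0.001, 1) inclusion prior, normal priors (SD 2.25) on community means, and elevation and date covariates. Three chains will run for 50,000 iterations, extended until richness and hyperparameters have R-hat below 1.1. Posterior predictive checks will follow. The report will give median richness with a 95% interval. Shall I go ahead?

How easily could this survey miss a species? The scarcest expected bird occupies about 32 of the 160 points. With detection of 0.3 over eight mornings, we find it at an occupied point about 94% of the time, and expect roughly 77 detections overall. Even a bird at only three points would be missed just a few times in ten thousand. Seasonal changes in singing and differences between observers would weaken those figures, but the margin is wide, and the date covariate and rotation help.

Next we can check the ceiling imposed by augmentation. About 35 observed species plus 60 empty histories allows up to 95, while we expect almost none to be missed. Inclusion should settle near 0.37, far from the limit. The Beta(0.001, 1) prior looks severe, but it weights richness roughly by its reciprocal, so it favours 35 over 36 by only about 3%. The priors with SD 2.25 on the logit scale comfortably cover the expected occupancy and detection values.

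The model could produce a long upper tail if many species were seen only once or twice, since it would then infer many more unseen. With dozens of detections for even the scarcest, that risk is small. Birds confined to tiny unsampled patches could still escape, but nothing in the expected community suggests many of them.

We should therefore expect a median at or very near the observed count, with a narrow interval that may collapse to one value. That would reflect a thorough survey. But a chain that had simply stopped moving would look equally precise. Can we count on the sampler to explore richness, as the plan to extend until R-hat falls below 1.1 assumes?

The detection arithmetic can't tell us. What limited experimental evidence suggests for these models in JAGS with this inclusion prior is that nearly complete surveys give the worst R-hat for richness, whereas sparse ones tend to mix adequately. The inclusion indicators can switch so rarely that R-hat stays far above the threshold, sometimes infinite, in runs much longer than yours. Hyperparameters are affected much less often. Since we expect to miss essentially nothing, we risk days of extensions that never satisfy the rule.

Keep the field design and model, but let only the hyperparameters' R-hat decide whether to run beyond 50,000 iterations. Judge richness from each chain's trace, starting the chains with none, half and all of the 60 augmented species included. If they stay stuck, report that alongside the median and interval.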